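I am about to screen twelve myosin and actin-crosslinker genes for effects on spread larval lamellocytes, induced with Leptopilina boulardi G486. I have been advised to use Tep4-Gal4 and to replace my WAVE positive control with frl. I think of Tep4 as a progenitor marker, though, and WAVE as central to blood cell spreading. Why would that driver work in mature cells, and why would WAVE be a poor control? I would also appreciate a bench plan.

Tep4-Gal4 is active in lamellocytes as well as progenitors, and its RNAi largely removes Frl and WAVE from them. Which period of activity matters is unsettled. The early start may give existing protein longer to decay, or expression in mature cells may be enough. It works either way. Its reporter expression in lamellocytes is stronger than that of atilla-Gal4, though atilla-Gal4 might give equally good knockdown.

WAVE is a poor control because lamellocytes look normal without most of it, whereas plasmatocytes become deformed. This is not failed knockdown: the protein is depleted, and both Arp2/3 RNAi and the inhibitor CK-666 also leave lamellocytes looking normal. In contrast, frl, Rac2 or Cdc42 knockdown makes them stellate.

Here is the plan.

1. Set Tep4-Gal4 (BDSC 76750) crosses at 25°C, using two or more RNAi lines for each gene and adding the two controls below.
2. Remove the parents at 48 hours, and give each vial 5–8 female and 3–5 male wasps for two days.
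3. Pick wandering third-instar larvae showing melanized injection sites, and bleed them into Schneider's medium containing 10% FBS.
4. Allow one hour of spreading at 25°C on coverslips coated with concanavalin A at 0.5 mg/ml.
5. Fix in 4% paraformaldehyde for 15 minutes, give a brief rinse in PBS with 0.1% Triton X-100, and follow with three PBS washes.
6. Incubate for two hours with anti-Atilla at 1:100, then for one hour with secondary antibody at 1:1000 and phalloidin at 1:100. Add a stain for the target where you can.
7. Compute lamellocyte circularity, 4π × area/perimeter², over three biological replicates.

Run all twelve genes under Tep4-Gal4, score them against luciferase RNAi (BDSC 31603), and use the lowered circularity of frl RNAi cells (VDRC 34412) as your positive control.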